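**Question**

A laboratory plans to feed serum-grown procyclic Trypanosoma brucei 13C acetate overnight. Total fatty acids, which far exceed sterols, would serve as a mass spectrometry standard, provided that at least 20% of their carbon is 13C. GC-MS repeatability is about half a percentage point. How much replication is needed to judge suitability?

**Model answer**

Whole-pool measurements can bury a small component, much as a neuron's summed response conceals its individual inputs. Here, unlabelled lipid probably explains why fatty acids stay near the 1.5% background although 14C shows them receiving about as much acetate as sterols.

That misleads only someone inferring synthesis. This laboratory needs the composition of the entire preparation, so any dilution belongs in the answer.

Ordinary GC-MS on three labelled cultures and unlabelled controls is ample, because the gap between background and 20% dwarfs the measurement error. Compare mean 13C content directly with the specification, and reject the material if, as expected, it falls short.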